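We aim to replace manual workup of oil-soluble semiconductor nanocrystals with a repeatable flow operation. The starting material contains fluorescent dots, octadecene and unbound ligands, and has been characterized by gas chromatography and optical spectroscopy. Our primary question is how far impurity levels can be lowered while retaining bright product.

Purity will be analyzed only after capture is confirmed. We will co-feed crude and methanol through hydrophobically silanized, nonporous glass beads and look for a stationary fluorescent band. Their immiscibility lets dot-laden oil coat the glass, whereas aggregates precipitated by ethanol would tend to wash through. Taking the 99.5% dye-clearance volume as one unit, we will rinse with two units of methanol before half a unit of ethanol. That final rinse extracts more effectively but can free dots, so leakage will trigger its shortening. Residual ligands and quantum yield will be measured in the hexane eluate.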